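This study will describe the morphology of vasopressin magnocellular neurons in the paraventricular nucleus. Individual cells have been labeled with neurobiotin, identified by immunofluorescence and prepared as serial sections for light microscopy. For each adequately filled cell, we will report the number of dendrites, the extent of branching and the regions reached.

Every process leaving the soma or proximal dendrites will be traced completely before classification, because these cells can have several axon-like processes that a single-axon rule would count as dendrites. We will separately tally main axons bound for the median eminence, their collaterals, independent axon-like processes and ambiguous beaded twigs. Independent processes will qualify by vesicular glutamate transporter 2 labeling, long untapered courses or extensive fine beaded branching. Fibers lost at myelinated tracts will be sought beyond them, with connections marked as inferred. Because prior evidence is sparse, each origin will be verified through focus.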